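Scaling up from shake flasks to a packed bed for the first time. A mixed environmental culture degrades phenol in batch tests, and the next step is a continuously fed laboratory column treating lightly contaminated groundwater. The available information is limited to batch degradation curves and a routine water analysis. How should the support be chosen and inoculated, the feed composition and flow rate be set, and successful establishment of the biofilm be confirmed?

Use washed 1 to 2 mm sand or sintered glass, since activated carbon confuses adsorption with degradation. Recirculate actively degrading culture for two to three days, then feed upwards.

Use aerated groundwater at its natural phenol concentration, adding 2 to 5 mg/L if negligible. Complete oxidation takes 2.4 mg oxygen per mg, so above about 3 mg/L provide extra aeration. Continuous flow may supply enough nitrogen and phosphorus, so supplement only shortfalls against a C:N:P of 100:10:1. Start with a residence time of 12 to 24 hours, halving it whenever removal stabilises above 90%.

Sustained removal and oxygen consumption at flows that would wash out suspended cells indicate establishment. Confirm with ATP or protein on rinsed support and an abiotic control. Sample at the column inlet, because phenol also degrades in reservoirs.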